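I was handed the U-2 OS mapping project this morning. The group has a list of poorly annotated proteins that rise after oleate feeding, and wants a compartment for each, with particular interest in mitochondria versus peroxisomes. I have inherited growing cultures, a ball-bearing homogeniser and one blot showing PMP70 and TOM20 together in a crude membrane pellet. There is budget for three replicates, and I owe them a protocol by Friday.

My biggest decision is which physical property to sort this pair by. I instinctively want a gradient to clean up that pellet, but I only need reproducibly different distributions. Equilibrium gradients sort by density, and these organelles can run close together on 8–18% iodixanol.

Pelleting rate goes as diameter² × (particle density − medium density). Mitochondria span roughly 0.4–2.5 µm and peroxisomes 0.4–0.8 µm, and doubling diameter quadruples the rate. That is probably why closely spaced spins can resolve them better. I'll use differential centrifugation, accepting lower overall resolution. Nobody needs chromatin distinguished, so I can skip that extra preparation.

I'll homogenise gently in isotonic sucrose without detergent and remove unbroken cells at 200 × g. Then I'll take nine pellets at rising force, up to about 120,000 × g, with the supernatant as fraction ten. Each replicate gets its own isobaric multiplex, and I'll divide each protein's intensities by their sum.

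Before calling any overlap, I'll look through later principal components, since Golgi and plasma membrane may part only around the fourth. For each pair, I'll use full profiles to divide the mean Euclidean distance between marker sets by the mean distance within each set in turn. Values near one signal trouble. I expect most difficulty with peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. Endosomes can mimic peroxisomes, so their markers go in too.

I'll merge unresolved classes, classify, and check cross-validated marker F1 scores. I should warn the group that perhaps only a third or so of proteins will get confident single locations.

How sure am I? Direct evidence is narrow, the size explanation is untested, and iodixanol results vary between labs. Mouse liver peroxisomes band well below mitochondria when pelleting precedes a denser gradient. I'll therefore blot pilot fractions for both organelles before spending any labels.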